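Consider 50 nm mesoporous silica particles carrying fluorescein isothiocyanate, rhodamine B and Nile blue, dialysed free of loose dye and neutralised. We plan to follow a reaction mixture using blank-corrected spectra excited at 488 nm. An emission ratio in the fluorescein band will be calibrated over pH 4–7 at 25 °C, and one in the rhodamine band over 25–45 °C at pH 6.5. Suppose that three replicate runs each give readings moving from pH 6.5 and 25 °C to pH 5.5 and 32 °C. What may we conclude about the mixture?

Picture a fluorescein molecule as the mixture acidifies. It takes up a proton, absorbs less at 488 nm and dims substantially. It then passes less energy to neighbouring rhodamine and contributes less of its own emission tail beneath the rhodamine band. The particle has left the pH 6.5 state in which its thermometer was calibrated.

A ratio cancels uniform dimming, but that tail lies mostly under the band's short-wavelength side. Losing it resembles rhodamine dimming relative to Nile blue, which is also what warming does. If the bands are comparably bright, I would roughly estimate a ratio shift of several percent. With a thermal response of order one percent per degree, that could explain much of the apparent 7 °C rise, and it would repeat in every run.

The reverse interference is smaller. Seven degrees of warming should move fluorescein's pKa by roughly a tenth of a unit or less, far short of the observed change.

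You may conclude that the mixture probably acidified by about one unit, but you have not established that it warmed to 32 °C, or warmed at all. Titrate the particles to pH 5.5 at a fixed 25 °C to measure the false temperature shift, then calibrate both ratios over a joint pH and temperature grid.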